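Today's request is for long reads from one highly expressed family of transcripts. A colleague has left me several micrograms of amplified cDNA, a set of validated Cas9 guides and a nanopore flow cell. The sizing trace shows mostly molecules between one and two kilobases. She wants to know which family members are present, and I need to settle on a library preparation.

My reflex would be to rely on phosphatase, as for genomes. But short cDNA brings vast numbers of 3′ hydroxyls, which seemingly still pick up adapters, and I'd lose upwards of half my pores to those. So I'll start by giving 2 µg two hours at 37 °C with terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) in 50 µL buffer. Then I'll inactivate, purify, dephosphorylate and cut, digesting away Cas9 before tailing and ligation. This isn't widely validated, so I'll confirm that adapter barely registers early in the run.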